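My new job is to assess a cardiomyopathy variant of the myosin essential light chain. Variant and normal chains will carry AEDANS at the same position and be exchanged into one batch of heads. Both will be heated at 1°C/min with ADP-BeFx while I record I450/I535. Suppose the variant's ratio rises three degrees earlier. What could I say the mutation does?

Irreversible melts depend on heating rate, but the ramps are identical, so that won't account for a gap.

The harder issue is that I'd be naming an event from the colour of a probe whose host is only held in place noncovalently. If the host lets go, the probe reports whatever pocket the host provides alone. Greater apparent shelter can then accompany separation.

My instinct would be to write that the variant misfolds and buries its dye in aggregates sooner. That could send us after an aggregation disease when the defect is an earlier loss of the chain from the head. The labelled chain can peak around 486 nm free, compared with 491 nm bound, so a blue step most likely signals release as the regulatory domain melts.

That direction rests on few spectra, and a mutation could alter it. I'll therefore take four unheated spectra, each chain free and bound, and then heat both free chains. If the free variant has a step of its own, I can't attribute the difference simply to release. If both are bluer when free and neither shows a step, I'll conclude that the variant probably leaves at a lower temperature, without claiming whether unfolding or departure comes first.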